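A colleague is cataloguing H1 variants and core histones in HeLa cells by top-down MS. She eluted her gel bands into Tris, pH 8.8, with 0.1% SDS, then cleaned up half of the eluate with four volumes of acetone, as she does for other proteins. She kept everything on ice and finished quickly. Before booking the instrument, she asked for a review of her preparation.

Redo the cleanup with the remaining half. Adding acetone to this basic eluate risks undetectable H1 and +98 Da satellites that masquerade as proteoforms, even with quick work on ice. Instead, add one-third volume of 100% (w/v) trichloroacetic acid to reach about 25%, hold on ice for 30 minutes, and spin. This keeps H1 in a pellet you can redissolve. Use cold acetone only for two brief washes of that acidic pellet, and remove it completely before adding basic buffer. The evidence is modest, so confirm with a histone standard.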